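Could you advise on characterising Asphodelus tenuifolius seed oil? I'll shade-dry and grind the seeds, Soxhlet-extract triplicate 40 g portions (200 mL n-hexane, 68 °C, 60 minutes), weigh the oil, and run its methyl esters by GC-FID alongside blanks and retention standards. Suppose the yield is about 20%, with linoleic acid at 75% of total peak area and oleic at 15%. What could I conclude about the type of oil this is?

Let's follow the oil from the seed, where 40 g gives us about 8 g of extract. Hexane readily takes up storage triglycerides but leaves some polar membrane lipids behind. Could that skew our profile? Those lipids are usually only a few percent of an oilseed's total, so recovering them would move linoleic acid by roughly a point or two, against a 60-point lead over oleic.

Sixty minutes may also leave some oil inside coarser particles. That lowers our yield, but what remains is much the same oil, so the proportions should hold.

Next we convert the glycerides to methyl esters. Sterols and other unsaponifiables count in our weighed oil but not in the fatty acid profile. Linoleate and oleate methylate similarly and give nearly equal FID responses, so their area percentages approximate their mass shares of the fatty acids.

We can conclude that this is a linoleic-rich, predominantly polyunsaturated (omega-6) oil, broadly resembling conventional safflower or grapeseed oil, with about 20% recovered under these conditions. The two main acids imply an iodine value of roughly 140–145, around the boundary between semi-drying and drying oils, so we should expect it to oxidise fairly readily. The profile alone does not establish edibility.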